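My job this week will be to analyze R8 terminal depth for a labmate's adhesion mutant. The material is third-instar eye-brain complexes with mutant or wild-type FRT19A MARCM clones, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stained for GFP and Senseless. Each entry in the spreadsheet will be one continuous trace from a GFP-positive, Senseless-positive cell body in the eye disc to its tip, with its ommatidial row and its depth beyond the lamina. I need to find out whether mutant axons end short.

I first ask what each entry represents, since the comparison depends on these being clonal R8 axons. With these stocks, trouble comes when someone picks a green fiber in the brain and calls it R8 because it runs past the lamina. Bolwig's nerve does that too, and anti-GFP stains it in spite of Tub-Gal80.

Here, though, every trace begins at a green cell body in the eye disc. The nerve has no cell body there, so it cannot be one of my entries. The GFP in the starting cell establishes that the axon is clonal, and the Senseless in its nucleus identifies it as R8. I can use the spreadsheet as it comes.

That leaves an ordinary depth comparison. Axons from younger rows have had less time to grow, so I'll compare the genotypes over matching rows. Axons from one animal aren't independent, so I'll calculate a mean depth for each larva. Then I'll plot the mutant and wild-type means and report their difference with a confidence interval.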